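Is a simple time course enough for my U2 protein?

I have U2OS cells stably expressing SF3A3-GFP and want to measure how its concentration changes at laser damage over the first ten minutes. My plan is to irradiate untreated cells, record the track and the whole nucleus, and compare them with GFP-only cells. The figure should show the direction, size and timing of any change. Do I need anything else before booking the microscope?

Your plan is fine. Extra conditions become necessary when a tagged splicing factor gives a flat trace and you are tempted to call it unrecruited. The known example is SNRPA1-GFP, which shows little or no stripe in stable U2OS cells until transcription or splicing is inhibited.

You are imaging SF3A3-GFP, however. Although it also belongs to U2, it responds clearly in untreated cells by leaving the track. Inhibitors only deepen that exclusion, so you can measure what you want without them.

1. Plate the SF3A3-GFP and GFP-only cells in matching dishes, and keep both in their usual imaging conditions.
2. Choose an exposure that avoids saturation. Take a few frames before damage and note each nucleus's initial brightness.
3. Irradiate both lines with identical settings. Start acquiring straight away so that you catch the onset, and continue for your ten minutes.
4. In every frame, measure the track, the whole nucleus, an undamaged nuclear region and an area outside the cells. Subtract that last value from the others.
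5. Calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term corrects for overall fading during the movie.
6. Repeat the calculation with the undamaged region in place of the track to see how far R wanders through noise alone.
7. Process the GFP-only movies in the same way. They show how much darkening the laser causes by bleaching freely moving GFP, and how quickly that fills in.
8. Plot the average curves with their cell-to-cell spread, and read off the depth of the dip and the time taken to reach it.

Expect a dark band, with R falling below one by more than the noise. Book the session with untreated cells, and report the depth and timing of that fall as exclusion of SF3A3-GFP from the damage.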